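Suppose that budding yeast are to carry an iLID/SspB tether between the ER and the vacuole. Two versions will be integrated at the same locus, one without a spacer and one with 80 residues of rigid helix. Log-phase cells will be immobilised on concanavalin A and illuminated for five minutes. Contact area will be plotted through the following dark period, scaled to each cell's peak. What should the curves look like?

The two designs use the same bond at different lengths, and many copies act together between a pair of surfaces. In such an assembly, length may govern how many copies take part. A longer connector probably captures partners across more of the surface, making the attachment easier to start and harder to undo.

Two tempting predictions overlook this. One superimposes the curves because the photoswitch is shared. The other has the short tether lasting longer because its partners are more concentrated. Both fail at mammalian ER–plasma membrane contacts, where longer rigid spacers give larger, faster-forming and more persistent contacts. Anyone expecting either in yeast might dismiss a lingering signal as aggregation.

The best provisional sketch therefore has the helical version rising sooner, falling later and ending higher. Scaling to the peak removes the difference in amplitude, but leaves differences in rate and residual fraction. Because both organism and organelle have changed, this sketch needs testing. Confirm equal expression, apply the same light, and image recovery at non-activating wavelengths. Fit A(t) = P + (A_peak − P)exp(−k_off·t), leaving the plateau P free. With A₀ as the starting area, compare ln2/k_off and (P − A₀)/(A_peak − A₀). If the pattern extends to yeast, both should be greater with the helix.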